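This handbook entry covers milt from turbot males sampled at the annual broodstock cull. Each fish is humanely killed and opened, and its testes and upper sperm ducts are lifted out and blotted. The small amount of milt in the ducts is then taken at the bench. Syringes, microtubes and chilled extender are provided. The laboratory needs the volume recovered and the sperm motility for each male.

Collecting straight into extender is worthwhile when stripping unavoidably mixes urine with milt, because urine appears to activate sperm during handling. Here the milt comes from excised ducts and never passes the urinary outlet, so ordinary dry collection is appropriate.

1. Draw the milt into a clean, dry syringe, avoiding blood. Keep seawater off the instruments, because it would start the sperm swimming.
2. Transfer the milt to a microtube and measure it by pipette, which is more accurate for small volumes than the syringe scale.
3. Add the laboratory's usual extender at a fixed ratio and mix gently. Knowing the volume first lets you dilute every sample equally.
4. Stand the tube over ice and then keep it at 4°C, since cold slows deterioration.
5. Activate a small aliquot in seawater and score it at a fixed time, in triplicate. Movement fades after activation, so consistent timing keeps males comparable.
6. Reassess any stored sample before use, because even uncontaminated sperm loses motility with age.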